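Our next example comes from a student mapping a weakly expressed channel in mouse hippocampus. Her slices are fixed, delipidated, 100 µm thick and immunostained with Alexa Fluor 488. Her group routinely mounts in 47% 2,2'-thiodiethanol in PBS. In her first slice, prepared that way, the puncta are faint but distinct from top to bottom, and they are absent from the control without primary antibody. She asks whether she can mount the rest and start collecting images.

When would a faint green label make us reconsider a mounting medium? We would worry if the medium got its refractive index from iohexol or a related iodinated contrast agent. Those compounds dim xanthene dyes, Alexa Fluor 488 among them, and with iohexol the penalty grows as you add more. If she were using RIMS, at roughly 80-88% w/v iohexol, we would bring that concentration down and replace the lost index with other solutes.

Now look at what is in her bottle. It holds thiodiethanol and saline buffer, and neither contains iodine. She has no contrast agent to reduce. Moving her to a reduced-iohexol mixture such as OPTIClear would actually introduce one. Nor does she need more clearing, since she can already distinguish puncta at the far side of these thin slices.

So tell her to go ahead. She should equilibrate the remaining slices in the group's usual solution for equal times, mount them in it, and collect her stacks with consistent settings, just as she planned.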